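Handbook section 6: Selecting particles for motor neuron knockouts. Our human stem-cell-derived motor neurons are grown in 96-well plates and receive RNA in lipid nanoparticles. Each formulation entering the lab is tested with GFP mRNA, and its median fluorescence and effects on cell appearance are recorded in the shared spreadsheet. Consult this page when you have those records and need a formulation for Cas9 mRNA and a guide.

1. Shortlist every tolerated formulation that delivers, even dimly. Performance depends on cargo, so a several-fold lead with short GFP mRNA can become a deficit with long Cas9 mRNA plus guide. How commonly this occurs is unknown.
2. Test the whole shortlist with Cas9 mRNA and one chemically modified guide at equal masses. This step matters most, because the spreadsheet cannot predict the better editor.
3. Give 125 ng total RNA per 20,000 cells in 100 µL, and include a lower dose, since saturation can conceal differences. Use at least triplicate wells to gauge scatter.
4. Sequence around day 14. Earlier harvests can miss indels that are still accumulating.
5. Divide each candidate's mean indel fraction by a common comparator's at the same dose and day. Check viability too, because you need healthy neurons afterward.
6. Repeat with new particles and a new differentiation before stocking up. A gap within batch variation is unreliable, so in that case choose on toxicity and cost.
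7. Retest whenever the payload changes, because the order may change with it.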